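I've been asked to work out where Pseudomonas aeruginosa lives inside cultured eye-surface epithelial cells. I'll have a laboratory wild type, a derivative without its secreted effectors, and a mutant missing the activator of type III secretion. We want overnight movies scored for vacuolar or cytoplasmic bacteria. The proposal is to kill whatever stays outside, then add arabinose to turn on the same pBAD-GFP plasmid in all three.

The matching labels are what I need to change. In PAO1, that plasmid plus arabinose lowers effector output in broth, and fewer bacteria show spread through corneal cell cytoplasm than with a type III secretion (T3SS) promoter reporter. I can see two explanations for the imaging difference. The likelier is that induction weakens secretion inside cells and holds the bacteria back. The other, which could operate alongside it, is that the reporter hides T3SS-off bacteria and makes spreaders seem more typical. With the activator mutant confined to vacuoles, I expect a common label would undersell the contrast. I can't use killing as a control, because wild type kills similarly with both labels.

Even if our strain and cells differ, the reporter is a cheap safeguard. It goes into wild type and the effectorless derivative, which still has the apparatus. The activator mutant can't turn it on, so pBAD-GFP will do there.

For timing, I can infect at a multiplicity of 10 and switch at 3 hours to medium with 200 µg/mL amikacin and 0.8 µg/mL propidium iodide. Only the activator mutant gets arabinose, to 1%, at 3.5 to 3.75 hours. I'll collect hourly frames from 4 through 20 hours and exclude uninvaded cells.

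Should we later want one inducible label, even at a gentler dose, I'll need six wild-type cultures: no plasmid, reporter and pBAD-GFP, each with and without arabinose. They get 5 hours at 37°C in tryptic soy broth with 100 mM monosodium glutamate, 1% glycerol and 2 mM EGTA. I'd run supernatant proteins on a gel, normalized to density, and score matching infections with a single GFP-independent stain distinguishing inside from outside. Both secretion and spread would have to hold up.

For now, I'll prepare the two reporter strains and describe their results as the locations of T3SS-expressing bacteria.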